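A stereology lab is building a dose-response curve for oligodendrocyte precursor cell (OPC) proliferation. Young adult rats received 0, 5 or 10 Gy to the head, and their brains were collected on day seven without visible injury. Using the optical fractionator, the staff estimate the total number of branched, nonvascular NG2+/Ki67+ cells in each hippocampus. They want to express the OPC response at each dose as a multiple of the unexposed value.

Add Iba1 to the stain and exclude positive cells at every dose. Even without injury, dividing microglia can be branched and NG2+, so the estimated total N contains presumptive OPCs, P, plus microglia or macrophages, M.

Measure the Iba1+ fraction, c = M/N. Since N = P + M, it follows that P = N(1 − c), giving:

P_dose/P_sham = (N_dose/N_sham) × (1 − c_dose)/(1 − c_sham)

The uncorrected ratio holds only if both fractions match. You cannot assume that, because 10 Gy multiplies dividing microglia roughly eightfold at this age and interval.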